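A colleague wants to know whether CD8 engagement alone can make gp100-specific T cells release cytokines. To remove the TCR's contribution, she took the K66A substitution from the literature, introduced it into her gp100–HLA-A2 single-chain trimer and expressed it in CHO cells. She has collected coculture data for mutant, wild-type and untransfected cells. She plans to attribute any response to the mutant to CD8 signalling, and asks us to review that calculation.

That attribution requires a ligand the TCR cannot recognise, and K66A may leave enough recognition to trigger these cells. It can also reduce trimer expression despite the tethered peptide, confounding the comparison with wild type. She should rebuild the gp100 trimer with V152E, counting along the mature heavy chain, which is likelier to silence it while preserving CD8 function. Evidence across TCRs is thin, so she must check CD107a, IFN-γ and TNF against untransfected background at high, matched expression. Any remaining response should first be treated as residual TCR recognition.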